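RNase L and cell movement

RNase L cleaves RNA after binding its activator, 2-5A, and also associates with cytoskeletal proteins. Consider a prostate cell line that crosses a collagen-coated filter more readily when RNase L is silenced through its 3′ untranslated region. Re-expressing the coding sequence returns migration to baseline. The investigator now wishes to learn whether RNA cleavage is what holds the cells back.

Disable the enzyme through different domains, pairing nuclease-site R667A with Y312A, which alters a single 2-5A contact. Using R667A alone favors the conclusion that cleavage is required, because a well-expressed mutant can also have altered conformation or binding. R667A can fail to restrain migration where Y312A rescues fully. The motif mutant K240N/K274N can fail too, so it is no substitute for the minimal change.

Add residues 1–335, which retain the whole interaction domain without the nuclease. Express all variants at matched levels in depleted cells and score migration. Assay ribosomal RNA cleavage after 2-5A transfection in cells lacking endogenous activity, ideally including a knockout of the experimental line. Then list activity beside rescue.

One verified inactive variant that rescues argues that cleavage is dispensable. Failure of them all makes a requirement more likely without establishing it.

The evidence for cleavage-independent control of migration is thin, resting on Y312A, whose intact nuclease site might cut weakly or selectively. Seek confirmation by testing the fragment in knockout cells, and use co-immunoprecipitation before attributing any failure to altered partner binding.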